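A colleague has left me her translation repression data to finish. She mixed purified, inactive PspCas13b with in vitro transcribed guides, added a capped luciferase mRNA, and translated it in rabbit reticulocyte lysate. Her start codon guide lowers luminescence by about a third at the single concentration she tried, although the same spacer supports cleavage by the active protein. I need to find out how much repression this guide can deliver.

Good cleavage with weak blocking is a pattern I would question in cells carrying U6 guide plasmids. Those guides stay mainly in the nucleus, out of reach of cytoplasmic Cas13, and the remedy is a U1 cassette that yields capped, exported guides. But she pipetted finished RNA into a lysate. There is no nucleus to retain it and no guide promoter to change, so an ordinary titration is the right next move.

I will check guide integrity on a denaturing gel, assemble the protein with a slight excess of guide, and bind a dilution series to a fixed amount of mRNA before adding lysate. Each concentration gets a matching non-targeting complex, and buffer volumes stay equal, since translation is sensitive to salt. I will read luminescence while it is still rising linearly and confirm that the message remains intact.

Repression is one minus the ratio of targeting to non-targeting signal. The plateau of that curve is my answer. If it stays near a third, I will report partial blocking under these conditions and try neighbouring spacers.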